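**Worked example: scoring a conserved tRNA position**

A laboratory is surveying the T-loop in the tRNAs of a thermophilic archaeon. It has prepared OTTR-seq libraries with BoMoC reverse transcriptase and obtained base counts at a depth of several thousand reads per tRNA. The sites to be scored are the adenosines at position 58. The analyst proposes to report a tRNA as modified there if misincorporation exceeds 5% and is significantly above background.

A single 5% threshold causes trouble when the sites being scored include G or C. Background at those bases often exceeds 5% and can pass a significance test, so they require a threshold of 10%. Here every scored site is an adenosine. Background at A is lower, and the proposed 5% rule is appropriate. The analysis proceeds as planned.

Begin by separating mature reads from precursors, which may not yet be fully modified. Locate position 58 by structural alignment, because tRNAs differ in length. For each tRNA, divide the number of non-reference reads at that position, k, by the total, n.

Next, estimate the background t as the 75th percentile of rates over all adenosines in the mature tRNAs. Position 58 alone would be a poor reference, since it may be modified in most of them. Evaluate p = BetaCDF(t; k + 1, n − k + 1) at each scored site, and adjust the values by the Benjamini–Hochberg procedure.

Report a high-confidence modification wherever the rate exceeds 5% and the adjusted p is less than 0.05. Significant sites with smaller rates are recorded as moderate-confidence, as they may reflect either partial modification or noise.

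Inspect the neighboring positions for recurring shadow patterns, using tRNAs with established maps for comparison. A strong signal at position 57 does not by itself discredit one at 58, because m¹I57 and m¹A58 can coexist.

As with any empirical threshold, finish by plotting the adenosine rates on a log scale and confirming that most presumed unmodified sites lie below it. The resulting calls are consistent with m¹A58, although that assignment rests on prior knowledge of the position. A borderline site can be assessed by comparing its mix of misincorporated bases with that of m¹A58 in a related species.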